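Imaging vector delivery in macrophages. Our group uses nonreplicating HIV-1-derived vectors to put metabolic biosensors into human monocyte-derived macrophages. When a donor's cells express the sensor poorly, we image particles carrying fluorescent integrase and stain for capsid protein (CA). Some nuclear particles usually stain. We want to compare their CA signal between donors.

1. Pilot four conditions first: PF74, methanol, both and neither. CPSF6 can conceal nuclear CA even when some is visible. One treatment is enough for HeLa-derived cells, while SupT1 and primary CD4+ T cells take two, so no recipe transfers automatically.
2. Give live macrophages 15 µM PF74 for one hour to release CPSF6. Give the other wells DMSO.
3. Fix in 4% formaldehyde for 15 minutes and wash. Cover the methanol wells with ice-cold methanol for 10 minutes, then wash, block and stain all wells alike.
4. Check that integrase fluorescence persists, CPSF6 leaves the spots and extranuclear CA is unaffected by the drug. Judge success by nuclear CA, because removing CPSF6 may not be sufficient.
5. Outline spots in the integrase channel so that unstained ones count. Compare numbers per nucleus with DMSO, as there is no consensus on whether PF74 depletes them.
6. Adopt the least drug time that gives full staining. Keep separate wells without PF74 for position, intactness and DNA accessibility, since it can drive complexes from speckles and open their shells.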